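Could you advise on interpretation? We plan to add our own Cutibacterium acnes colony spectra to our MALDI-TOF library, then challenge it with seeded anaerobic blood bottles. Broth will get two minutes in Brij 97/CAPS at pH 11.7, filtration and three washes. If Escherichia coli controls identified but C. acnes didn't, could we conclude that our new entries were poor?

Between your bottle and your measurement lies a step that destroys one component and separates out the rest. Such steps can also carry off delicate material, while a robust control comes through. Protein chemists meet this when a column dilutes and separates two partners whose attraction is weakened by salt, so that they appear never to bind.

Your E. coli would show only that E. coli survives. If C. acnes never reached the target, you would be blaming library entries that had nothing to match.

That can happen with this buffer, even to so thick-walled an organism. The reported explanation is lysis followed by loss through the filter, but findings differ among labs, so test it for each species you add. First confirm that fresh colonies identify. Then give equal portions of a blood-free suspension two minutes in buffer or saline, filter both, and compare spectra and microscopic counts of retained cells. If only the buffer portion fails, keep your entries and use colonies until you have validated a different lysis chemistry.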